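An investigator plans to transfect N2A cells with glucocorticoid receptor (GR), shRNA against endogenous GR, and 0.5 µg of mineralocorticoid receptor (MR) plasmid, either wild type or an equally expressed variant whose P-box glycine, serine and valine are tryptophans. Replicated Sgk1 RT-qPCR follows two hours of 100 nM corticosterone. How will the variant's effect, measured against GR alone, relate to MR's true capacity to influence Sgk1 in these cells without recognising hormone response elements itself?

The variant's effect should be a fair measure of MR's capacity to influence Sgk1 without recognising hormone response elements, at the expression level and hormone dose used.

The P-box lies in the recognition helix of the first zinc finger, which sits in the major groove of a response element half-site. Its glycine, serine and valine are small residues at a closely fitting interface, and the valine makes a direct contact that helps to read the sequence.

Could an overexpressed variant retain enough DNA binding for a direct effect to be mistaken for an indirect one? That would require a loss of affinity modest enough for extra protein to compensate, as might follow a single conservative substitution. Here, all three residues become tryptophan, the bulkiest amino acid. This both removes a base contact and obstructs seating of the helix in the groove. The variant would also be competing for those elements with intact, hormone-activated GR. Ordinary plasmid overexpression is very unlikely to overcome that disadvantage.

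The substitutions lie outside the ligand-binding domain and the N-terminal activation region, so the variant should still bind hormone and interact with partner proteins. Corticosterone at 100 nM activates both receptors, and two hours is ample for a primary target such as Sgk1 to respond. The GR plasmid and knockdown are common to all groups, while equal expression makes the two MR forms comparable.

A reproducible increase or decrease in Sgk1 induction relative to GR alone therefore reflects MR acting without its own response element recognition, for example through association with GR or shared coregulators. If the variant matches wild-type MR, recognition is dispensable for MR's effect. If wild-type MR changes induction and the variant matches GR alone, the effect depends on an intact DNA-recognition surface.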